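## An inhibitor-sensitive knock-in can still label weakly

An analog-sensitive (AS) kinase knock-in that responds to its inhibitor can still label too weakly in isolated nuclei for substrate mapping. Endogenous CDK12-AS yields a short site list that misses its known substrate, the RNA polymerase II C-terminal domain. Relying on the knock-in because inhibition works therefore leaves real substrates undetected.

## Add extra AS kinase

For CDK12, express additional Flag-tagged CDK12-AS in the knock-in line before isolating nuclei. This strengthens labeling, recovers about four times as many candidate sites and reveals the known substrate. Confirm higher expression by immunoblot, and binding to its partner, cyclin K, by Flag purification and mass spectrometry.

One working recipe labels nuclei with the ATP analog 6-PhEt-ATP-γ-S (100 µM) in hypotonic buffer containing 2 mM MgCl₂ and 0.5 mM MnCl₂ at 30°C for two hours. Digest 1 mg of protein and purify thiophosphorylated peptides for mass spectrometry. Keep sites shared by two biological replicates. Remove those found in wild-type nuclei given analog or overexpressing nuclei given ordinary ATP.

## Validate sites at normal kinase levels

Scarce kinase and already phosphorylated sites are untested explanations for the weak labeling. Much of the gain could be off-target labeling, which partner binding and these controls do not exclude.

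Compare candidates with phosphoproteomics of inhibitor-treated cells without extra kinase. CDK13 can compensate for CDK12, so also use THZ531, which inhibits both. Expect fewer than half of the sites to decrease; the rest remain unresolved. Because decreases can be indirect or reflect CDK13, test important candidates with purified kinase.

## Check labeling in other systems

For another kinase or cell line, label equal amounts of knock-in and wild-type nuclei with analog. Alkylate and blot for thiophosphate ester, including a thiophosphorylated protein as a positive control. If that control fails, fix the assay first. If the knock-in barely exceeds wild type, try extra kinase. If it is much stronger, run pilot mass spectrometry, and try extra kinase if known substrates with detectable peptides are missing. This check detects weak labeling without identifying its cause.

## When the knock-in alone is right

The benefit of extra kinase is established for CDK12 in HCT116 nuclei under these conditions. Use the knock-in alone to study inhibition in living cells. For substrate mapping, skip overexpression when the knock-in already labels strongly and recovers known substrates. Otherwise, add AS kinase, confirm partner binding and validate the hits.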